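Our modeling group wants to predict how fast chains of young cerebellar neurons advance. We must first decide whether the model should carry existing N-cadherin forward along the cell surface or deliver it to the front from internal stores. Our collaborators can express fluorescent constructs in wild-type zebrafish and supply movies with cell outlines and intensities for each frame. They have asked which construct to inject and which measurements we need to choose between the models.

The fluorescence in such movies comes from extra cadherin molecules, which can act on the cell through whatever binding sites they retain. An ectodomain adds adhesion, and a tail takes up catenins. A transport rate fitted to an overexpressed full-length fusion may therefore describe an arrested neuron.

Eliminating adhesion alone does not remove the risk. A membrane-bound tail without a working ectodomain is a dominant negative, probably through competition for catenins. Cells can stay polarized and go nowhere, misleading either model. The label must lose both activities and follow native cadherin by lateral association.

That requirement determines the construct. Join the signal peptide, prodomain and first extracellular repeat, EC1, directly to EC5, omitting EC2–EC4. Continue through the transmembrane segment and its few following charged residues, then substitute a fluorescent protein for the remaining tail. Induce it by heat shock as migration begins, and reassess tolerance if expression is constitutive.

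Two assumptions now need testing. To establish harmlessness, compare departure, chain formation, speed and direction between the brightest neurons and unlabeled neighbors, with the dominant negative as a disruptive control. To establish fidelity, require colocalization and co-immunoprecipitation with differently tagged full-length cadherin.

Next, distinguish surface signal from Golgi and vesicles with a membrane counterstain. For intensities F, M and R in the front, middle and rear thirds, calculate the front share as F/(F + M + R), and likewise for the others. Keep rest and elongation separate.

Both models can raise the front share, so request a photoconvertible version too. Convert a small surface patch and track it through a 45–60 minute step. A patch that advances while remaining on the membrane supports surface transport.

Treat fitted rates as provisional, because evidence for this reporter is sparse and it cannot directly report tail-dependent regulation. Check quantitative parameters against an endogenous tag.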